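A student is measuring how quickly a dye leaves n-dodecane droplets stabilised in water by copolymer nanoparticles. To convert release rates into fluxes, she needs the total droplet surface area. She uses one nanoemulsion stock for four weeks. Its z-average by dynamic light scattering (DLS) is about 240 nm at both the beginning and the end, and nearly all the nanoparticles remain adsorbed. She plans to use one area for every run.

Readings like these arise when DLS collects light from all droplet sizes at once and reduces the signal to one average. An unchanged stock would give them, but so can one that has broadened or developed a second population.

Question 1. Do her data justify using one area?

They do not. Area per unit oil volume is 6Σ(fᵢ/dᵢ), where fᵢ is the fraction of the oil in droplets of diameter dᵢ, so it depends on the whole distribution. If oil has moved into larger droplets unnoticed, she will overestimate the later areas and underestimate the fluxes. The adsorbed fraction is no safeguard, since it can stay high throughout growth.

Question 2. How should she find out whether the stock changes?

She should follow replicate stocks from preparation, at weekly intervals, by analytical centrifugation, which separates sizes before detection. Reasonable initial settings are 1% v/v droplets, 2 mm cells and steps from 500 to 4000 rpm. Each creaming velocity v gives d = √[18ηv/(Δρa)], with aqueous viscosity η, density difference Δρ and centrifugal acceleration a. Using dodecane's 0.75 g/cm³ neglects the denser shell, so absolute sizes and areas are biased, although relative changes remain useful.

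She should then superimpose the volume-weighted cumulative distributions and compare their means, coarse tails, number of populations and especially their standard deviations against replicate scatter. If the distribution changes, each age needs its own area. Optical microscopy can confirm large droplets, and a squalane control, which should barely change, tests for Ostwald ripening.

Question 3. What can she conclude without a centrifuge?

A clear rise between initial and final DLS polydispersity would indicate broadening, though no factor exists to correct her area. With z-averages alone, she should state that they were unchanged within repeatability, that they can miss ripening, and that constant area is unverified. Hidden growth is documented in only a few related systems, so she cannot assume it occurred either.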